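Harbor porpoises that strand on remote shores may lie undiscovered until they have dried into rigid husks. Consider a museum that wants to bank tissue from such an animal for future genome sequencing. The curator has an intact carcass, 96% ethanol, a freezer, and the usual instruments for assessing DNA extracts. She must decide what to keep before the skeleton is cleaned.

The conventional voucher is skin in ethanol, accepted on the strength of its DNA yield. Yield, however, barely tracks integrity, so this practice can leave a collection with abundant DNA too short for its intended use. Once a carcass has mummified, muscle may preserve longer fragments, probably because it escapes the weathering that skin endures.

The curator should excise deep muscle from the back, below and behind the dorsal fin, and freeze it in bags at −20 °C without preservative. Muscle gives less DNA and varies between pieces, so she should bank several portions. Skin belongs in ethanol and remains useful where quantity matters most.

The catalog should record integrity, concentration, and purity separately. Integrity is measured by electrophoresis, and host content by shallow sequencing, since microbes also contribute long fragments. Absorbance ratios are unreliable under roughly 20 ng/µL.

This guidance rests on sparse evidence from dolphins, and findings differ among laboratories. Running porpoise skin and muscle extracts side by side will show whether it applies to this specimen.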